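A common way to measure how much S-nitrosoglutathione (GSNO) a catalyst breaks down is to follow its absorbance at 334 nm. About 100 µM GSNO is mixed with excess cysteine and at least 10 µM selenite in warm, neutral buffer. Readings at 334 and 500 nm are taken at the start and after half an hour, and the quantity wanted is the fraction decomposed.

Write A = A334 − A500 = G + P, where G comes from GSNO and P from secondary products. These absorb unequally at the two wavelengths, so P survives the subtraction. Apparent loss therefore equals true loss minus P/A_start.

G can vanish in about five minutes, after which P grows to a plateau, making a finished reaction look half finished.

Since P only adds signal, the lowest A best approximates the remaining G. Record spectra every 30 seconds and calculate (A_start − A_min)/A_start. Treat this as a lower bound if A rebounds, and check that the 334 nm band has disappeared.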